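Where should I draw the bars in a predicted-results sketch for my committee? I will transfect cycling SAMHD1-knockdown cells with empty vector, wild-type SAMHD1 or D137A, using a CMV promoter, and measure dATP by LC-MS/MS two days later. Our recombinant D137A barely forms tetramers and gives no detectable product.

Draw empty vector high, wild type low and D137A in between. Your enzyme assay suggests no depletion, but D137A disrupts regulation and spares the catalytic site, so it can retain activity when overexpressed in cells. Add the catalytic mutant D207N at matched expression as your null, and draw that bar level with vector.

Mark the middle bar's height as uncertain, because findings vary among labs. Check it in replicate pilot transfections by calculating (vector − D137A) / (vector − wild type). A value between zero and one indicates partial depletion.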